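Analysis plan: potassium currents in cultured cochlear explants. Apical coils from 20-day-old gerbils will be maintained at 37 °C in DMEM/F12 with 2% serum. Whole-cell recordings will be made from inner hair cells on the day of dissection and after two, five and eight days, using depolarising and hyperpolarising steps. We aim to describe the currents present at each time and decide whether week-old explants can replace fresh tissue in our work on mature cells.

We will add explants with free calcium buffered to an endolymph-like 40 µM (roughly 2.2 mM HEDTA, checked for our medium) and compare both groups with fresh tissue. Cells should stay recordable through day 8, but survival does not establish maturity. Ordinary millimolar calcium closes most resting transducer channels, so we expect fast BK current to vanish by about day 5 and the immature inward rectifier I_K1 to reach about 100 pA by day 8. Low calcium increases resting transducer current and helps preserve BK. These estimates rest on few cells, so we will measure both currents at every time point.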